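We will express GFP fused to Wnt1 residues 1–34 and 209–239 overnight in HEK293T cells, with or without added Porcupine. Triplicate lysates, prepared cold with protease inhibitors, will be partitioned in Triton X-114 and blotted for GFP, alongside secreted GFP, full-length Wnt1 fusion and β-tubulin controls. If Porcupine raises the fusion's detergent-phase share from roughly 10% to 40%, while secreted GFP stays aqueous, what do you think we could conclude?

The construct pairs Wnt1's signal peptide, which directs it into the ER where Porcupine acts, with the segment containing Ser224, the conserved palmitoleoylation site. Attaching a fatty acid there should move the fusion towards the detergent phase.

An uncleaved signal peptide or a sticky Wnt segment could also make the fusion hydrophobic. However, the same construct is used in both conditions, so its intrinsic hydrophobicity is already included in the 10% baseline, along with any modification by endogenous Porcupine. Secreted GFP staying aqueous argues against a general effect on GFP or its secretion, while the full-length fusion and β-tubulin check the partitioning. A roughly fourfold rise, consistent across triplicates, would be well beyond ordinary phase carryover.

You could conclude that these Wnt1 sequences are sufficient to confer a Porcupine-dependent increase in hydrophobicity on GFP, most likely through acylation within residues 209–239. Assigning the modification specifically to Ser224 would take an S224A mutant, but the result would already be good evidence that Porcupine can act on this short segment without the rest of mature Wnt1.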